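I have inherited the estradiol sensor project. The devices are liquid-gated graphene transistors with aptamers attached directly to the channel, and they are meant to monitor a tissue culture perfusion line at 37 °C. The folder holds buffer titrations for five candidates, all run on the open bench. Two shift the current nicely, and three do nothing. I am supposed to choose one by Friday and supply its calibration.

My first impulse is to take the biggest responder, but what produces that response? Estradiol is uncharged, so the graphene mainly feels the DNA backbone moving when it binds. That movement depends on the starting fold, which depends on temperature. A blank candidate could be prefolded on the bench and useful when warm. A good one could go quiet or change direction, and zeroing in the incubator would not rescue it.

So all five stay in. I will titrate them in perfusion medium at 25, 30, 35 and 37 °C, settling the baseline each time and allowing about 15 minutes per addition. I need triplicates and a nonbinding strand, and I will compare amplitudes only within a chip.

Then I fit the signed change, S = Smax·c/(K + c), choose a reproducible responder at 37 °C, and use that fit alone to get concentration below saturation: c = K·S/(Smax − S).

The evidence for reversal comes from gel-based organic transistors. For graphene it is my inference, which these titrations will test.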